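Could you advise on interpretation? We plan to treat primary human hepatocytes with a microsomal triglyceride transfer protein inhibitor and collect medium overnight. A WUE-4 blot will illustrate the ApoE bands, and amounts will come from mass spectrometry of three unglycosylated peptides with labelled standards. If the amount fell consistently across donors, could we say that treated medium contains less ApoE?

Reply: A treatment that modifies a protein can hide it from a probe and so imitate a loss. Amyloid fibrils grown with an amphipol polymer barely brighten their usual dye, possibly because they are coated. Your inhibitor increases ApoE sialylation, and WUE-4 under-detects sialylated ApoE, so densitometry would need neuraminidase and mock digests.

But that error requires the numbers to depend on antibody binding. Yours come from peptides that carry no sugars, measured by mass. Go ahead without neuraminidase, calculate amounts against the labelled standards, and compare treatment with vehicle within each donor. A consistent fall would support less ApoE in the medium.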